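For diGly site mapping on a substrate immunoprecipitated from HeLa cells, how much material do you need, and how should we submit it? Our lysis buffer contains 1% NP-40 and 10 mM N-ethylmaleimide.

Aim for about 1 µg or more of purified substrate, ideally a visible Coomassie band, because only a small fraction will be ubiquitinated. Start with five to ten 15 cm dishes (roughly 10 to 20 mg of lysate protein) for an endogenous substrate, or two to four if it is overexpressed. Your buffer is fine for lysis, but NP-40 must be removed before mass spectrometry.

1. If the substrate is degraded by the proteasome, treat with 10 µM MG132 for about 4 hours before harvesting. Include a parallel IgG or untagged control.
2. Add the NEM fresh, along with protease inhibitors. Avoid iodoacetamide throughout, since it can produce lysine adducts that mimic the 114.043 Da diGly remnant. Chloroacetamide at room temperature is the usual substitute.
3. Immunoprecipitate and wash stringently. If your antibody tolerates it, lyse in hot 1% SDS and dilute tenfold with your buffer first, which inactivates deubiquitinases and removes partners.
4. Blot about 5% for the substrate and ubiquitin. If there is no ladder or smear, optimize before submitting.
5. Elute in sample buffer, run a short gel and stain with colloidal Coomassie. Excise the main band and, separately, the whole region above it, where the modified forms run even if they are invisible. Wear gloves to limit keratin, and send the slices moist and chilled in labelled tubes.

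The gel removes detergent reliably. For scarce material, on-bead digestion can reduce losses, although it adds antibody peptides. In that case, wash at least three times in detergent-free 50 mM ammonium bicarbonate, change tubes for the last wash, and send the drained beads on dry ice. Confirm the format before harvesting.

Include the substrate sequence, tag, bead type, blot and buffer recipe. Mention the NEM explicitly so that its cysteine adduct (125.048 Da) is included in the search, and flag any suspected sites, as lysine-rich regions may need a second protease. NEDD8 and ISG15 leave the same remnant, so keep that ubiquitin blot as supporting evidence.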